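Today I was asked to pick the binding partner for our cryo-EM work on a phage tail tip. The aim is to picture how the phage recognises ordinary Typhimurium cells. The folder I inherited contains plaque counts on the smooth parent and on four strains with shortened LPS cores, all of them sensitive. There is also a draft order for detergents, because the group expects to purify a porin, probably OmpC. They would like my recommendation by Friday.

None of those four mutants has O-antigen. Their porins are therefore unusually accessible, and they might all plaque even if infection of the parent absolutely needs a core sugar. I could spend months solving a complex that matters only on rough cells. The precedent is just one phage, but checking is cheap.

I need a core change that leaves the covering intact. I'll request ΔwaaB, which lacks the Gal II branch, plus its complement. I'll inspect the ladder by silver stain, since thinner O-antigen could expose porins too.

I'll express their titres relative to the parent, and the truncation titres relative to full-core, rough ΔwaaL. Every strain gets an adsorption assay, however well it plaques, initially for 20 minutes at 0.01 phage per cell. The bound fraction is one minus the ratio of supernatant titre to cell-free control titre.

If losing waaB blocks infection and restoring it rescues infection, I'll pursue LPS containing Gal II. Otherwise, the main chain remains unresolved. The detergents can wait until I've tested ompC deletions in both smooth and rough backgrounds.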